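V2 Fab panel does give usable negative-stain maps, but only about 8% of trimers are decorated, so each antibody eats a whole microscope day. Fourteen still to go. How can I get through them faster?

I'd raise occupancy first, since reaching 40% would cut collection fivefold. On one Fab, compare grids diluted seconds before staining with complexes crosslinked while concentrated (about 0.1% glutaraldehyde for five minutes, then Tris and SEC). Use a tenfold Fab excess and judge each from a short collection. If crosslinking helps, the Fabs were falling off.

If neither helps, probably only a few trimers expose the epitope. Try overnight incubation or a more open SOSIP, or enrich complexes through a Fab tag with gentle elution. If your antibodies neutralize better without the N156 glycan (unlike PG9 types), an N156Q SOSIP may raise occupancy by loosening the apex. Check PGT145 binding before purifying it that way, and confirm intact trimers by EM before adding Fab.

Meanwhile, bin the fourteen by BLI competition and map one or two per bin first, using 2D classes for the rest. Automate collection overnight at about 2 to 3 Å per pixel, and stop at a few thousand decorated particles, usually enough for a footprint.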